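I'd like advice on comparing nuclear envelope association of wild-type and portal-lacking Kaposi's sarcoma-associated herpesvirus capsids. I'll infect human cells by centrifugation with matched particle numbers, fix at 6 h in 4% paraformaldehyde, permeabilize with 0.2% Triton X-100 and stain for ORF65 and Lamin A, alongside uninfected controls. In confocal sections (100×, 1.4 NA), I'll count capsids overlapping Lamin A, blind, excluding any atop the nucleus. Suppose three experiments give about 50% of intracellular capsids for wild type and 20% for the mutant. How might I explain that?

If this comparison misled you despite clean uninfected controls, I would look first at what overlap means. Confocal resolution is roughly 200 nm, larger than a capsid, so one lying near the nucleus can score as docked. However, such bystanders probably make up more of the mutant's count, which would understate the defect. To create a 30-point gap, they would have to favour wild type heavily, which would itself indicate a difference in delivery. Excluding capsids atop the nucleus also removes the worst axial overlap.

Further back, matched particle numbers cannot show that both types travel equally well. Portal-lacking capsids package no DNA and may carry different tegument, and ORF65 staining includes particles still in endosomes. Counting only intracellular capsids allows for uptake, but not for escape or transport. This could affect which step you blame, although the reduced association would remain real.

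I would read your result as mutant capsids reaching or remaining at the envelope about 2.5-fold less efficiently. A reasonable explanation is that the portal vertex and its associated proteins promote stable docking at pores, with the remaining 20% reflecting other capsid contacts and chance proximity. Before claiming a direct docking role, check endosomal colocalisation and examine pore contacts by electron microscopy.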